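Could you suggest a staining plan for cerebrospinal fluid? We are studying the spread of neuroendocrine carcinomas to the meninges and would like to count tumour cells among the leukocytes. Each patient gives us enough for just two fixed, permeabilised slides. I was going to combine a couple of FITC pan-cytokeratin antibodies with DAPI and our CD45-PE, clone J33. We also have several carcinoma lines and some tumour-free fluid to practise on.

Change the stain before using those slides. Neuroendocrine carcinomas can carry very little cytokeratin, and directly labelled antibodies may then show only about one cell in ten. Combining them broadens recognition without guaranteeing enough brightness.

1. Buy unconjugated AE1, AE3 and CK3-6H5, all mouse IgG1, and an IgG1-specific Alexa Fluor 488 secondary. Several secondaries attach to each primary, strengthening the signal.
2. Replace J33 with PE-labelled 5B1, an IgG2a. J33 is IgG1, so your leukocytes would appear cytokeratin-positive.
3. Incubate with the primaries for 30 minutes, beginning at 5 µg/mL with Fc block, and rinse three times.
4. Add the secondary at 10 µg/mL, 5B1 at roughly 1:11 and DAPI for 20 minutes. Rinse three times, then score nucleated green cells lacking CD45.

I cannot promise a recovery figure for spinal fluid, so rehearse first. Establish exposures using your weakest line, tumour-free fluid and a slide with the cytokeratin antibodies omitted. Then spike known numbers and calculate the percentage found. Expect some shortfall, because preparation loses cells and no secondary can reveal absent cytokeratin.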